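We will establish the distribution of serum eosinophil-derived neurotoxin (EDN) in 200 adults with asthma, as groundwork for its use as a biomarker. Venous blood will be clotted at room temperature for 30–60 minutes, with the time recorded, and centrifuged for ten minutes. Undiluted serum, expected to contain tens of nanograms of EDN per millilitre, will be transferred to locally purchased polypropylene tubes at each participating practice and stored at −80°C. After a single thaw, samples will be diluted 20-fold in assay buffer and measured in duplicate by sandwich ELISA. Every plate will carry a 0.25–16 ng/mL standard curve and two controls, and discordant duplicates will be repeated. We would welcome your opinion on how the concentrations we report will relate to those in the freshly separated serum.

Adsorption to the locally purchased tubes deserves consideration, because EDN is a cationic protein present at low concentration and polypropylene brands differ. To matter, the walls would have to remove perhaps a tenth of it. However, undiluted serum contains roughly 70 mg/mL of protein, about a million times the mass of EDN, and this rapidly coats the available surface. Appreciable loss, and therefore any difference between brands, is unlikely. Dilution occurs only at assay, and even then several milligrams of serum protein per millilitre remain.

Eosinophils also release EDN during clotting, so serum concentrations exceed those in plasma and vary with clotting time. This matters when comparing protocols, but the interval here is limited and recorded, and whatever is released is already present in the freshly separated serum. Once the cells are removed, EDN is a robust, disulfide-stabilised protein that should tolerate −80°C and one thaw.

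The reported concentrations should therefore closely match those in the freshly separated serum, within ordinary ELISA error of roughly 10–15%, with no meaningful tube effect. After 20-fold dilution, the curve covers 5–320 ng/mL of serum, comfortably spanning the expected values, and any higher sample can be diluted further.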